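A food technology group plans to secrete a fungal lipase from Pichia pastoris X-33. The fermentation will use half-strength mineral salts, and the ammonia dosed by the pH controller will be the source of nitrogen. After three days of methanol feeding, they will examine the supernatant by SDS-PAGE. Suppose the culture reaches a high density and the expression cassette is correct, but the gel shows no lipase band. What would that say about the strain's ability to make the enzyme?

The meaning follows from how protein gets into the final sample. Divide the induction into short intervals. In each, some lipase enters the broth and some may be broken down, so that:

Final amount = sum of all additions − sum of all losses.

A result near zero says only that the sums are nearly equal. Both could be tiny, or both could be large. The blank lane alone therefore cannot show that the strain expresses poorly.

Large losses are known for the malaria antigen AMA1 in Pichia KM71H, where proteolysis can suddenly remove all secreted product from cultures that get their nitrogen through pH control. For a lipase in another strain, this is a risk to check.

To separate the sums, look inside the interval. Run the unchanged process, collect supernatant every few hours, and load equal volumes on a reducing gel. A band that strengthens and later vanishes indicates degradation. If none ever appears, investigate expression and secretion next.

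Now consider the nitrogen balance. Weaker salts contain less phosphoric acid and need less ammonia to reach the set pH, so the starting ammonium pool is smaller. If that pool runs short, starved cells might release proteases. This idea predicts that ammonium will be depleted before the band goes, so measure it in the same samples. Loss while ammonium is plentiful directs attention elsewhere.

If the lipase does vanish, try 5 g/L ammonium chloride in the batch medium first. That is about 94 mM of added salt, so match it with 5.5 g/L sodium chloride in a second vessel, and leave a third unsupplemented. The third must repeat the loss for the test to count. Survival only with ammonium chloride implicates ammonium, survival with both salts suggests ionic strength, and survival with neither suggests a different cause.

Retain the supplement if it leaves more intact lipase. If repeated unsupplemented runs instead build up intact enzyme to the end, stay with ammonia alone.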